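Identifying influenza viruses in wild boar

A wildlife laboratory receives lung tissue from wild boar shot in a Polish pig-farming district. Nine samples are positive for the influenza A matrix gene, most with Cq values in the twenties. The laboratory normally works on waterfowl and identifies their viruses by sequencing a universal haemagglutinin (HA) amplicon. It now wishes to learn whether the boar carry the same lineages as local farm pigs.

Design a separate primer pair for each regional swine HA lineage, working from fresh alignments that include any boar sequences. Each should span about 180–230 bases across the cleavage site, with minimal degeneracy and well-matched 3′ ends. Combine them at 0.2 µM per primer for one-step RT-PCR, then sequence. Avian-validated universal primers can miss swine viruses even in heavily infected material, probably through poor fit, and could therefore conceal spillover from farms. Retain them for possible bird-derived infections. Performance in boar tissue is uncertain, so first test known positives of every lineage.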